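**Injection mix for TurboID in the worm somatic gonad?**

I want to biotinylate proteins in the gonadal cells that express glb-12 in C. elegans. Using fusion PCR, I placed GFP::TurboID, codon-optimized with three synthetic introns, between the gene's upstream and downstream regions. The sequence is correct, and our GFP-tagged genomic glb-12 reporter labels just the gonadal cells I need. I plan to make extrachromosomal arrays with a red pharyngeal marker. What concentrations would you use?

**Best answer**

Your mix needs another ingredient: the native glb-12 introns. Your genomic reporter has them, and the flanks do not drive somatic gonad expression without them. Synthetic introns help expression generally but cannot stand in here, so you could get red pharynxes and no usable gonadal enzyme.

You needn't reclone. From genomic DNA, amplify and purify three short products covering intron 1, introns 2 and 3 together, and intron 4. **Co-inject each at 2–6 ng/µL**, with your enzyme cassette at 25 ng/µL and myo-2p::mCherry at 2.5 ng/µL. If you top up with carrier, count the fragments in the total. Add them to any control construct built on those flanks too.

Injected pieces join into an array, which presumably brings intronic enhancers near the promoter. That mechanism is unproven and the benefit hasn't been quantified, so check before doing pulldowns. Image at least ten animals from several lines alongside your genomic reporter and lines lacking the fragments. Only GFP in the somatic gonad counts as success.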